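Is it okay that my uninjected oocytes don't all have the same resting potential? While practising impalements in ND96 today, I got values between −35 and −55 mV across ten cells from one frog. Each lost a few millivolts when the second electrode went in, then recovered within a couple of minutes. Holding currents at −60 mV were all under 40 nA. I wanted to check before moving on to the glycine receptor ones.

Yes, that's normal. Resting potentials of −35 to −55 mV are typical in ND96, even within one frog, because oocytes have a high input resistance and small differences in leak shift the voltage noticeably. The dip and recovery show the membrane sealing around the second electrode, and under 40 nA at −60 mV means your impalements are good. Go ahead with the glycine receptor oocytes.

1. Keep the same technique. Zero both electrodes in the bath, allow a couple of minutes after impalement, and clamp at −60 mV. A steady holding current below about 100 nA is a reasonable acceptance limit.

2. Check expression with 1 mM glycine for about ten seconds, or until the response peaks. Expect an inward current, since chloride usually reverses near −25 mV. An uninjected cell should give little or no response.

3. Wash for three to five minutes after high concentrations, and repeat until two responses agree within about 10 percent.

4. For a concentration series, 10 µM to 3 mM is a useful starting range. Repeat a reference concentration periodically to catch drift.

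Glycine currents can reach many microamperes, so watch that the measured voltage stays at −60 mV during the peak. If it slips, hold at −40 mV to reduce the current or use a lower-resistance current electrode, and inject less RNA next time.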